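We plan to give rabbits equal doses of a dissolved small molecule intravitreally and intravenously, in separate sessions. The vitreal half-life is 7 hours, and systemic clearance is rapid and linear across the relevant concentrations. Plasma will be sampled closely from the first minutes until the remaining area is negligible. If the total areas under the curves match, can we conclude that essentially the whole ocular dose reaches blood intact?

Best answer: Many would worry that the intravenous bolus saturates elimination, but your clearance is linear over that range.

The subtler issue is that material leaving one compartment may spend time elsewhere before entering the next. After intravitreal injection, a stopover of this kind is probably why plasma can peak at 10–24 hours rather than 2. The evidence across labs is mixed, so anyone predicting a peak should check their own drug's timing.

To mislead you, however, a delay needs a conclusion that depends on the curve's shape, or sampling that misses part of it. You are integrating the whole curve, whose area equals the amount arriving divided by clearance, however late it arrives. Calculate the usual trapezoidal areas and take their ratio. A ratio near one means essentially complete systemic availability, within your experimental precision.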